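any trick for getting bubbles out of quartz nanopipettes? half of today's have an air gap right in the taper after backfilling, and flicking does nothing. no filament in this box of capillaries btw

Spin them. Without a filament, nothing wicks liquid past the air gap, and centrifuging usually pushes it through.

1. Backfill with filtered, degassed solution, getting the filling needle right down to the shoulder.
2. Secure each pipette by its shank, tip pointing down, in a tube with a pierced cap or foam plug. Leave plenty of clearance below the tip.
3. Balance the rotor and start at about 1,000 to 2,000 g for two or three minutes. Try a spare first to check that it doesn't slip.
4. Inspect under the microscope and run a voltage sweep. Near-zero or jumpy current suggests there is still air, so spin again.

For stubborn ones, try 10 to 15 minutes in a vacuum desiccator with the tips immersed, then vent slowly. Bare pipettes also often fill with gentle heating on a hotplate, which distils liquid into the tip, but let them equilibrate in electrolyte before measuring. Order filamented quartz next time, as it largely removes the problem.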